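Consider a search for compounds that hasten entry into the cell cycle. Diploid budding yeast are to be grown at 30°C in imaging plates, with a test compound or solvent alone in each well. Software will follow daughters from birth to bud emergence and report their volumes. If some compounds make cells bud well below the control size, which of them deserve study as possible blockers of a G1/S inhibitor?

A compound may reduce budding size just by slowing growth. On carbon sources giving doubling times of 86–124 minutes, wild-type daughters of equal birth size bud after nearly the same average interval, and the slower ones enlarge less. For exponential growth,

ln(budding volume / birth volume) = specific growth rate × G1 duration.

Score the duration directly. Sort treated and control daughters into common birth-size bins, subtract the control median from the treated median in each, and average. Binning matters because slow cultures produce smaller newborns, which wait longer. Then compare volume gain within the same bins.

Drug treatment lies outside the conditions in which steady timing is established. Therefore, also film untreated cells in the assay medium and in a medium matching the slowest treated culture's growth rate. If their size-matched durations differ, regard minutes as confounded by growth as well.

Where that control shows no shift, set aside compounds that reduce only size or gain, and advance those that both shorten G1 and reduce gain.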